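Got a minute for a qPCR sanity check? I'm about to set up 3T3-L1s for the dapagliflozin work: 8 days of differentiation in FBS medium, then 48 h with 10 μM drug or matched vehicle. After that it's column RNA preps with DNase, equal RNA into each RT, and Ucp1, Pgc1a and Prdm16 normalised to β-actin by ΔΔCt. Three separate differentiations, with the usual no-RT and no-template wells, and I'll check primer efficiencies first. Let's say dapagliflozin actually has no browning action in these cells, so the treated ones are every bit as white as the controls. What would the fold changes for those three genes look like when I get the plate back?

I start from what ΔΔCt compares, which is each transcript relative to β-actin in treated versus vehicle cells. Both arms share the same differentiation, serum and solvent, so those effects cancel. If the drug changes neither target nor reference, ΔΔCt is zero.

Could it injure the cells and shift the ratios without any browning? Stress can alter Pgc1a or actin, and a false doubling would need about a one-cycle shift between target and reference. But 10 μM dapagliflozin for 48 hours in serum-containing medium is unlikely to do much harm to differentiated adipocytes, and equal RNA input compensates for modest cell loss. Similar RNA yields, intact monolayers and steady actin Cts would put that worry to rest for me.

I also wonder about abundance. Ucp1 is barely expressed in white 3T3-L1 adipocytes, and Prdm16 is low too. With Cts in the mid-thirties, sampling just a few template molecules can move a well by a cycle or more. That could give an apparent halving or doubling in one preparation, but it has no preferred direction and shouldn't recur consistently across differentiations.

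So I'd expect fold changes of about 1 for all three genes. As a rough guide, Pgc1a might fall between 0.8 and 1.3, with Prdm16 a little looser and Ucp1 the noisiest, perhaps 0.5 to 2 in individual runs. If Ucp1 drops out or approaches the negative controls, I'd report it as below quantification instead of calculating a ratio from an assigned Ct.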